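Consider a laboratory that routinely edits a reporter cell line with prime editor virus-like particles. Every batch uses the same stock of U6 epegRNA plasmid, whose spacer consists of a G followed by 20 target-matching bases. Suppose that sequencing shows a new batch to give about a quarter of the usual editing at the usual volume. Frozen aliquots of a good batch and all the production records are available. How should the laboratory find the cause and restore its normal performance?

Troubleshooting begins by separating what has changed from what has stayed constant. A mismatched G added ahead of a spacer does cost roughly three- to fivefold at some targets when MS2-recruiting particles are used on cultured cells. That matters when a guide is being designed, or when it has always edited weakly. Here, however, good and poor batches share the same guide. Any cost of its extra G was already present in the good batches, and the similar size of the drop is no evidence against the spacer. Ordinary batch troubleshooting applies.

1. Test the new batch beside a retained good aliquot on the same plating of cells. Use replicates and matched volumes across a dose series, and include untreated wells.
2. Harvest and sequence all samples together. Compare the proportion of aligned reads with the intended edit and no indels, at doses where the response is still rising.
3. If only the new batch is weak, review its production. Look at producer cell health, transfection efficiency, the other plasmid preparations, harvest timing and recovery during concentration.
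4. Review that batch's storage and handling, including its temperature history and any repeated thawing.
5. If both batches are weak, examine what they share. Check the recipient cells for passage number, density and contamination, and then check the freezer and the sequencing workflow.
6. If both perform normally, suspect the original treatment or measurement, and review how that run was dosed and processed.

Comparing spacer designs could be a separate project to raise the baseline, but it would leave this fault unidentified. The laboratory should keep its present guide during the investigation, correct whichever step is implicated, and remake the batch if the particles prove defective.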